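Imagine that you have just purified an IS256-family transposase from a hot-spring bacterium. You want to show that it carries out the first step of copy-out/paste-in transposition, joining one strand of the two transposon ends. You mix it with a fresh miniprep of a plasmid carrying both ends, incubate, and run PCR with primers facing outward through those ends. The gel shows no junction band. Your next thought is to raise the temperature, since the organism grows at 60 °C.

Before you touch the heat block, think about that miniprep. It is mostly supercoiled, and although supercoiling helps several transposases pair their ends, it can make this kind look dead. An enzyme can need linear donor for detectable end joining and still prefer a supercoiled target for integration.

So cut the plasmid once in the backbone, sparing both ends and their flanks, and only then add protein, at below one micromolar. Cutting afterward cannot rescue a reaction that never happened. Run an equal amount of supercoiled donor alongside, and cut that sample after stopping it, so that the PCR treats both alike. Include a linear donor with only one end and a tube without protein.

Your band should equal the two primer-to-end distances plus a spacer of a few base pairs. Clone it, screen a few dozen colonies, and match the spacers to the donor's flanks.

The evidence for this preference is limited to one enzyme, which is why you keep the supercoiled tube. Compare topology first, and leave temperature for later.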